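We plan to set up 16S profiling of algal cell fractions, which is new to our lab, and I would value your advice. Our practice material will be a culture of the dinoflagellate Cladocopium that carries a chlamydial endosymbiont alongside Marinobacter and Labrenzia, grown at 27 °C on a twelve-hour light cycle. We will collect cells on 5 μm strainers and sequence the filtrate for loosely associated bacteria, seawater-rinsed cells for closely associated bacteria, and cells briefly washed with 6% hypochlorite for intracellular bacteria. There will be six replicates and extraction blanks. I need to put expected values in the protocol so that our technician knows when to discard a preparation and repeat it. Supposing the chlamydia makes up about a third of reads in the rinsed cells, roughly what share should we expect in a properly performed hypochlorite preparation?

My first thought is that the share should rise, because hypochlorite attacks surface bacteria while the endosymbiont is sheltered. Starting with one part chlamydial DNA and two parts everything else, removing 90% of the rest gives 1/(1 + 0.2), or 83%. Removing half gives 1/(1 + 1), or 50%.

But that assumes the other reads come from removable surface DNA. Nothing here establishes that Marinobacter and Labrenzia live only outside the algae. Killed bacteria can also leave amplifiable DNA, and plastid reads may persist, depending on the primers. A correct wash could therefore leave the share near a third.

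I also have to ask whether the chlamydial DNA is really safe. Some may belong to extracellular infectious particles stuck to the surface. More seriously, 6% hypochlorite is harsh. The algal wall and short exposure offer protection, but I cannot assume they keep it out of the cytoplasm. If it gets in while some other bacterial DNA survives in clumps, the chlamydial share could fall, even with the protocol followed perfectly. Reagent contamination would then matter more, although your blanks should reveal that.

Would a high share at least prove success? If the wash destroyed 90% of chlamydial DNA and 99% of the rest, I would get 0.1/(0.1 + 0.02), again 83%, from a preparation that had lost most of its target. Six replicates could all share that bias. And discarding low values would make the results confirm whatever expectation we wrote down.

So I would put no expected share in the protocol as a discard rule. My guess is enrichment to more than half, but my confidence is too low to judge a technician's work by it. I would write, "Record the chlamydial share, and do not repeat a preparation because of it. Repeat for a documented handling error or failed controls."

Before setting numerical limits, I would run one pilot on matched rinsed and bleached aliquots, measuring chlamydial and total bacterial 16S copies per algal cell by qPCR. Retained chlamydial copies alongside falling non-chlamydial copies would support a selective wash and give you a measured basis for an acceptance range.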